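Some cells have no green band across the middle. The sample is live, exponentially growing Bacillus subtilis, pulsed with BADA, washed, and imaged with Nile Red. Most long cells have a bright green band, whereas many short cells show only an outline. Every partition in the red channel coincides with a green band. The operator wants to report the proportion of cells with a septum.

Score the cells without bands as having no detectable septum. A missing band is misleading when the probe skips existing septa, as BADA does after a half-hour pulse in live Deinococcus radiodurans. Here, the membrane partitions all carry green label, so that problem is absent. Short cells that have not begun dividing are expected to show just an outline. Apply a consistent scoring threshold, divide the number of banded cells by the total number in focus, and report the proportion for each culture. The staining needs no change.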